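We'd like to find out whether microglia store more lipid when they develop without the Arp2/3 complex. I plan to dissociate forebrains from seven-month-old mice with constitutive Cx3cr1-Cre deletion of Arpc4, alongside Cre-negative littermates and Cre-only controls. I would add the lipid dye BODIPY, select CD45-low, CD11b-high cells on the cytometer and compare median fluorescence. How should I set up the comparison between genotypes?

Take the CD11b-high requirement out of your gate before measuring any lipid. In adults of this line, microglia turn reactive but stay CD45-low, and they split into CD11b-high and markedly CD11b-low populations. Your proposed median would describe only the first.

Stain all genotypes together. Select live, single CD45-positive cells and exclude those bearing CD3, CD19, Ly6C or Ly6G. Don't substitute P2RY12 or TMEM119 as an entry requirement, because both microglial markers also fall in these mutants. Plot CD45 against the entire CD11b range, with the controls alongside. To locate background, first try a tube containing everything, including BODIPY, except the CD11b antibody.

Draw a gate around each population you see. For every mouse, report each population's share and its median BODIPY, CD45 and CD11b intensities. Then compare genotypes using mice as the replicates.

*"Will that guarantee that I'm measuring lipid in microglia?"*

No. It brings the omitted cells into view, but they could be altered microglia or macrophages from blood or brain borders. You need to see them either way, so gate broadly and report their lipid signal separately as that of CD11b-low cells.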